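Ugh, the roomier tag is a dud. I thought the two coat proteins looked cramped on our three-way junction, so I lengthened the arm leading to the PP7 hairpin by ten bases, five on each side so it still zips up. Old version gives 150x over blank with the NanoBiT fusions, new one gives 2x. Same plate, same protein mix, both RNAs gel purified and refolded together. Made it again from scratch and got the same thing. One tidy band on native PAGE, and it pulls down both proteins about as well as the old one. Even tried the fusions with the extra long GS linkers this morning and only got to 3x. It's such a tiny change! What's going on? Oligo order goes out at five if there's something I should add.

You've most likely rotated the PP7 hairpin to face away from its partner. RNA has about 11 base pairs per turn, so five extra pairs add only 1.4 nm but swing the protein roughly 160 degrees. That fits normal binding with little light, and longer linkers often can't make up for it.

For five o'clock, I'd order these, counting from the original arm:

1. Add 11 bp (22 bases). This is my best bet, giving you room with the original orientation.
2. Add 10 bp and 12 bp as two more variants, since the exact twist depends on sequence.
3. Add 2 bp and 8 bp as another two, to trace the fall and recovery.
4. Add 5 bp with a different sequence. This tests the less likely explanation, that your insert mispairs and rearranges the junction, which could still give one band.

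Keep the pairs beside the junction and the PP7 hairpin unchanged, and run each through RNAfold first. Test them with your original linkers, alongside both existing tags.

If the signal recovers near 11 bp, it's twist, though the extra distance may keep it below 150x. If the new 5 bp version works, it was the sequence. If signal just falls with length, go back to the original. At 150x, any crowding is doing little harm.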